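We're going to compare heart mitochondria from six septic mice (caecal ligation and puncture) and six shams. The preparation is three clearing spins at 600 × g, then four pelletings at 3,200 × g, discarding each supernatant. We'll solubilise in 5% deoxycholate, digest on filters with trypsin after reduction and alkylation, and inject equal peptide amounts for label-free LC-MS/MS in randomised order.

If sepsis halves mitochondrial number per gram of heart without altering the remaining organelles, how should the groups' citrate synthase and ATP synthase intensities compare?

I need to follow what the measurement is normalised to. Halving mitochondrial number should roughly halve the yield per gram of heart, but isolating the organelles and injecting equal peptide amounts removes that difference. Each injection then represents about the same quantity of mitochondrial protein, with unchanged composition.

Could carried-over cytosol or sarcoplasmic reticulum upset this? If contamination per gram stayed constant while mitochondria halved, it would dilute the septic samples more. However, four pelletings with the supernatant discarded should remove nearly all soluble protein, and 3,200 × g is too gentle to bring down most reticulum vesicles. The three clearing spins remove most myofibrils and nuclei. Some attached membrane will remain, but as a rough illustration, 10% contamination in shams would become 18% in sepsis, lowering mitochondrial intensities by only about 9%. Even approaching a twofold drop would require preparations consisting mostly of contaminants, which is implausible here.

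I also consider whether the slow spin might selectively lose swollen or fragmented septic mitochondria. That could matter in real sepsis, but the surviving organelles are stipulated to be unaltered, so they should sediment alike.

I therefore expect citrate synthase and ATP synthase intensities to be about the same in both groups, with septic-to-sham ratios near 1 and no change in their ratio to each other. To detect the halving, I would measure citrate synthase activity per gram in whole homogenate saved before the spins.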